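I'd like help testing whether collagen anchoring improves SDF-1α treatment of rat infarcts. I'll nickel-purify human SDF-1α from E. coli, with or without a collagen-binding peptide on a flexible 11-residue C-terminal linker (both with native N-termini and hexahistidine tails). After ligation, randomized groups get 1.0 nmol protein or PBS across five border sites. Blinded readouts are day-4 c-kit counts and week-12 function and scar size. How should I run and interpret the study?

Let's ask what separates our two proteins besides anchoring. Both have native N-termini, which CXCR4 signalling needs, and both carry the tag. Dosing by moles handles the size difference, but equal moles needn't mean equal activity, because each preparation must form two disulfides correctly. A severalfold difference could mislead us, although a short peptide on a flexible C-terminal linker is unlikely to cause one. Chemotaxis curves will tell us.

Endotoxin won't necessarily cancel either, since it varies between nickel preparations and PBS has none. Heavy contamination could alter recruitment, but routine removal and measurement should make it minor beside infarct inflammation.

So we can run the design as planned, after confirming similar potency, low endotoxin and collagen binding. We keep injection volumes equal, record early post-ligation function, and measure retained protein in a few extra hearts. Fusion versus unmodified SDF-1α is our main comparison, while PBS shows whether either helps. Greater retention with better week-12 function and smaller scars would support anchoring. We read day-4 c-kit counts as cell accumulation, co-staining for CD45 and tryptase, since they don't demonstrate new muscle.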